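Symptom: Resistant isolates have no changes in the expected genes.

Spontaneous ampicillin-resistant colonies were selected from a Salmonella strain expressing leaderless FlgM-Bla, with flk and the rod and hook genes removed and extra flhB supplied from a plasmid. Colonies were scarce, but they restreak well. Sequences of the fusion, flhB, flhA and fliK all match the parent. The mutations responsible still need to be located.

Likely causes: Sequencing known switch genes overlooks two classes that dominate once recessive flhB alleles are covered. Mutations in secY, called prl alleles, allow Sec to export the intact leaderless fusion. Partial defects in the flagellar pore allow FliK to trigger switching with no rod or hook, probably by delaying its passage.

Deciding test: Knock out fliP in each isolate and streak it on the selection medium beside the original isolate and parent.

If growth continues, export is nonflagellar. Sequence secY, and check upstream of the fusion for a deletion attaching the flgA signal peptide. Allow for roughly half the isolates landing here, but rely on your own count, since that figure is provisional.

If growth stops, sequence fliQ, then fliP and fliR, from the original isolate. Pore mutants should become sensitive when fliK is deleted or, separately, when flk is restored. Most also give lower ampicillin MICs with FlgE-Bla and FliK-Bla, although some look normal.

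If one allele keeps returning from independent cultures, test whether it is recessive. If so, add its wild-type gene and select again.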